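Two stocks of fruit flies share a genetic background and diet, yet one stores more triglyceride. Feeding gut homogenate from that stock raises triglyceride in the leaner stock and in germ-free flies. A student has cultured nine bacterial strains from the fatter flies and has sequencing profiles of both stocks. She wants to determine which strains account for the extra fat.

The natural first move is to feed each strain to germ-free flies. Consider, however, what generates the measurement.

Suppose triglyceride equals B + E × D × P. Here B is the baseline, E is the bacterial effect, and D and P are 1 when the driver and its required partner are present, and otherwise 0. Homogenate supplies both, giving B + E in any recipient. A pure culture supplies only D. Wherever P is 0, as in germ-free flies and possibly the lean stock, a true driver yields only B.

The informative recipient therefore has D = 0 and P = 1. The fatter stock must contain any required partner, so treat it with an antibiotic that abolishes the excess fat but spares some residents. Check survivors by sequencing, confirm lasting suppression after withdrawal, and then feed strains back singly.

Antibiotic-only flies from that stock estimate B, and untreated ones estimate B + E. The fraction restored is thus (strain − antibiotic-only) / (untreated − antibiotic-only).

This reasoning has limited support, from mice, so first check that the pooled strains restore fat in treated flies.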